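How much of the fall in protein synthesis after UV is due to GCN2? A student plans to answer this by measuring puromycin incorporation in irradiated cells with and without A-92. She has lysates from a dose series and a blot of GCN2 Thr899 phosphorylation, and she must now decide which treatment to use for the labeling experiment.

Active GCN2 phosphorylates both itself and eIF2α, and the latter restrains translation. These reactions need not respond equally to inhibition. A-92 can block the second while largely sparing the first, so dosing by Thr899 can overshoot. The relevant quantity is therefore R, phospho-Ser51 eIF2α divided by total eIF2α.

Vehicle-treated resting cells have a background ratio B. Irradiation raises it to S, making the induced signal S − B. With drug, irradiated cells reach D, so the fraction remaining is (D − B) / (S − B).

Excess A-92 can itself raise Ser51 phosphorylation, making a high D ambiguous. Each dose in a twofold series thus needs an unirradiated partner, harvested on the labeling schedule. It follows that she should choose the lowest dose whose fraction approaches zero and whose partner does not exceed B.

GCN2-deficient cells provide confirmation, and their irradiated ratio becomes the target if other kinases contribute. Translation arrest may partly persist even then, so it cannot justify extra drug. Because laboratories report mixed results, she should compare both phosphorylation sites herself.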